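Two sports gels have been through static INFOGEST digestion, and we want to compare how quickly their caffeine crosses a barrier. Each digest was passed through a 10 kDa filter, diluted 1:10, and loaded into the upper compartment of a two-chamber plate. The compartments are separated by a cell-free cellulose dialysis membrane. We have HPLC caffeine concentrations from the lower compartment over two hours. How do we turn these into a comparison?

Caffeine accumulates below as it diffuses down its concentration gradient. Early on, dQ/dt = P × A × C₀, so permeability P is the initial slope of amount against time, divided by membrane area and starting concentration.

With Caco-2 cells, 10 kDa filtrates can weaken the barrier and inflate P despite normal viability. That calls for 3 kDa filtration and, since laboratories' results vary, your own resistance check. Here the barrier is cellulose, with no cell junctions to loosen. Keep the 10 kDa filtrates, fit the early slopes, and compare P as usual.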